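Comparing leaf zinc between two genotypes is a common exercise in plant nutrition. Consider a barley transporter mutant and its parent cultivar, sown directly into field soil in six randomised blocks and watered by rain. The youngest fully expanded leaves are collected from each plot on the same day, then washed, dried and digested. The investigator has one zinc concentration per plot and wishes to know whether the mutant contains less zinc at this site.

Interpretation begins with what the plants grew on. When seedlings are raised on premixed MS, citrate in some products can lower iron and produce genotype differences in zinc. Such experiments call for a baseline prepared from individual salts, with citrate as its own treatment. This barley was sown straight into soil and never met a culture medium, so that concern does not apply. Proceed with the usual analysis of variance, fitting genotype and block. Report the zinc difference and its confidence interval for that site and growth stage.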